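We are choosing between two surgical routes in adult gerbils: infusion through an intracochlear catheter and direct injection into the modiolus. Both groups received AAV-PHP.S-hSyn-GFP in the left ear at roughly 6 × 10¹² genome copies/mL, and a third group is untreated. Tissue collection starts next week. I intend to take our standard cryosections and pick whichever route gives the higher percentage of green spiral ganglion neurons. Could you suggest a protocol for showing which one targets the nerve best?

Add inner hair cells to your comparison. Despite hSyn, adult delivery can label a large share of the survivors, sometimes most. Standard mid-modiolar cryosections cross their row and show only a handful, so both routes could look selective when neither is.

Prepare the tissue first. Give both ears one hour in 3.7% formaldehyde and seven days in 0.12 M EDTA. Mount each cochlea so that the vibratome blade passes perpendicular to the modiolus, and cut at 220 µm, advancing at 0.02 mm/s with 0.6 mm amplitude. Take most care here: you want one slice per turn with a long run of hair cells beside the neurons that innervate them.

Next, block for two hours with 16% goat serum and 0.6% Triton. Leave the slices for 72 hours at 4°C in chicken anti-GFP at 1:500, guinea pig anti-parvalbumin at 1:200 and rabbit anti-calretinin at 1:500. Use parvalbumin to find neurons and calretinin to find inner hair cells, remembering that some neurons also contain calretinin. Follow with 48 hours in secondaries, then clear and mount in FOCM.

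Image 30 µm confocal stacks at 40×, with 1 µm spacing in the ganglion and 3 µm in the row. Express total and positive counts per ganglion volume and per 100 µm of row. Set the hair cell cutoff at the non-neural background mean plus two standard deviations.

Then calculate three ratios for each cell type:

- Survival is total density divided by untreated density.
- Transduction is positive density divided by total density.
- Yield is positive density divided by untreated density.

Use your third group as the reference, since vector can reach the opposite ear. Catheter delivery can destroy well over half the inner hair cells, which labelled percentages would hide. Favour the route combining high neuronal yield, good survival and little hair cell labelling. These expectations rest on limited evidence, so let your own counts decide. Claims about glia or outer hair cells need further markers.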